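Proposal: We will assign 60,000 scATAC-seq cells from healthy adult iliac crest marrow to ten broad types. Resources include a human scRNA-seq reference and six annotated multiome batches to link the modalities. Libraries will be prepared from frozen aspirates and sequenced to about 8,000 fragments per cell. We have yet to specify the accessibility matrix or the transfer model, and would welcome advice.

Review: At this depth, each cell supplies a small sample of its open sites. Whenever a small sample is sorted into a great many bins, the individual counts say little, and coarser bins may support better decisions. Peaks would be the fine bins here. Choosing them to preserve every enhancer could leave you with more misassigned cells.

Specify gene activity as the starting matrix. The bridge does not demand it, but it can outperform peaks in healthy marrow, probably because it is less sparse. The model matters less, as Seurat and partial least squares perform similarly on this input.

Use gene bodies plus 2 kb upstream, processed identically in bridge and query. For partial least squares, code the ten labels as +1 and −1 and fit them on normalized reference RNA, starting with ten components and tuning by cross-validation. Predict and rescale continuous bridge scores, fit these on bridge gene activity, and give each query cell its top rescaled label. Since the size of the benefit may differ in your samples, compare both matrices by mean per-type error, with each of the six batches taking a turn as bridge.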